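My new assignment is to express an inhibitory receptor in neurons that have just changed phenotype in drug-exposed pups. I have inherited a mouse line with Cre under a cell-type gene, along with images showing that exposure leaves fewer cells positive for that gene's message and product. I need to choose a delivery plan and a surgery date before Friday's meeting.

Those images can't tell me which cells are targetable, because Cre can persist after both marker signals fade. I need Cre staining in exposed and control pups at each candidate surgery age. I'm looking for unchanged Cre-positive totals, with a larger proportion lacking the marker after exposure. Wherever I find that, prompt delivery of a fast Cre-dependent herpes simplex vector should reach the changed neurons without a reporter allele, along with their marker-positive neighbors. Nobody knows how long this access lasts, so my own staining will set the date.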